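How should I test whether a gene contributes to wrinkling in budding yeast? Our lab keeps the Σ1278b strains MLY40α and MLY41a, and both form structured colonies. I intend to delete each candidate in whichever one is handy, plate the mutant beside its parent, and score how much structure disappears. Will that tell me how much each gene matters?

Use MLY41a, after sequencing RIM15 to confirm that it is intact. MLY40α carries a nonsense allele of that gene, 1216G>T, which hardly affects wrinkling alone but greatly strengthens the weak effects of deleting TPK2 or MGA1. A parental control misses this because the large loss needs both mutations. Regard any knockout already made in MLY40α as a double mutant. Also keep comparisons within one mating type, since MATα colonies in this lineage are somewhat less complex even with working RIM15.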